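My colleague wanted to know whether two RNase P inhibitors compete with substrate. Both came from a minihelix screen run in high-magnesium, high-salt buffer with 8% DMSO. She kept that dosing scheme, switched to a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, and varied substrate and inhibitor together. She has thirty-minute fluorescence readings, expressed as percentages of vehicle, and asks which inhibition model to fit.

The fitting should wait until she knows what 8% DMSO does by itself. An RNase P that withstands 30% while cutting a minihelix in abundant magnesium and salt may withstand only about 2% with her present substrate and buffer. Her controls are probably already inhibited, and setting them to 100% conceals this. Any mechanism she fitted could describe a solvent-impaired enzyme.

She should measure initial rates with the mimic at 0, 0.5, 1, 2, 5, 8 and 10% DMSO, dividing each by the solvent-free rate. The 2% guide rests on few assays, so a ratio near one at 8% would justify keeping her stocks.

Otherwise, she needs stronger stocks or fresh powder dissolved in PEG 200. A final 10% PEG 200 is a reasonable candidate, subject to a solubility check and the same titration. She should then repeat the experiment within the linear phase, include solvent-free wells, and verify cleavage on a denaturing gel. A claim of competition also needs direct binding, dose-dependent substrate displacement and a check for binding to the substrate itself.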